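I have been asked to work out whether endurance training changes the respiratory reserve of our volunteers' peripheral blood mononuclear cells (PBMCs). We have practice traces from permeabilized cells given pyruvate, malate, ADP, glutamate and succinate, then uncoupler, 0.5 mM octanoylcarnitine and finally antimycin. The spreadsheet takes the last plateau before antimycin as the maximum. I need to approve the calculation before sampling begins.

My reserve is (E − P)/E, where E is electron transfer capacity and P is ADP-stimulated capacity, both corrected for antimycin-resistant flux. Everything hangs on E, and the spreadsheet reads it after octanoylcarnitine. That addition can lower uncoupled flux in permeabilized PBMCs. Their reserve may be only about a tenth of E, so even a modest loss could erase it or turn it negative.

I will take E from the plateau before octanoylcarnitine in the practice traces. For the volunteers, I will leave that substrate out of the capacity chamber and titrate uncoupler to the highest flux.

Fatty acid oxidation gets a parallel, coupled chamber. It will receive ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, and I will subtract the low-malate flux from the flux after cytochrome c.

I cannot apply a standard correction, because the evidence is thin and the size of the inhibition is unknown. A pilot comparing octanoylcarnitine with vehicle at the uncoupled plateau will show how much it matters in our cells.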